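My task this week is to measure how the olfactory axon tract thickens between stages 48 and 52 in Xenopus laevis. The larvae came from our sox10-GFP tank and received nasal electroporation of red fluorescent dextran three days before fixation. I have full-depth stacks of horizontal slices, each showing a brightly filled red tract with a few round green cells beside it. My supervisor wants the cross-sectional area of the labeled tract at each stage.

These images arise because sensory neurons take up dextran in the nose and carry it along their axons. The red signal therefore comes from the structure I have been asked to measure, and outlining it is the usual approach.

Do the sparse green cells matter? They would if I were using them to map ensheathing glia. In this nerve, sox10-GFP gives just a few round, mostly superficial cells that nobody has identified, and anti-GFP does not change that. It takes vimentin to see the 300 or so fusiform cells wrapping bundles throughout the nerve. Reports from other labs are mixed, so anyone using our line for glia should check the two labels side by side.

But my boundary comes from the dextran, and GFP never enters the calculation. I can go ahead with the stacks I have.

1. I'll check the voxel calibration, particularly the z spacing, and confirm that each stack includes the top and bottom of the tract.
2. I'll hide the stage labels before measuring.
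3. I'll trace the tract's centerline from the epithelium to the bulb and mark points a quarter, half, and three quarters of the way along.
4. At each point, I'll reslice perpendicular to that line, since an oblique section would inflate the area.
5. I'll outline the red profile using the same background-based rule in every stack. Its area is the number of enclosed pixels multiplied by the calibrated pixel area.
6. I'll average the two sides at each level, then plot area against stage with the animal as the unit of replication.

Electroporation need not reach every neuron, so I'll flag any patchy fills and call the measurement "cross-sectional area of the dextran-labeled tract." That is the quantity my supervisor asked for, and I can start on it this afternoon.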